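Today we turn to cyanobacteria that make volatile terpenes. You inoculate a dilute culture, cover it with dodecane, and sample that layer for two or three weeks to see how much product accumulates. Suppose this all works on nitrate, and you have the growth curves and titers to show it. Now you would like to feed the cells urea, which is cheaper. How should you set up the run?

Begin by rechecking solvent tolerance, because it can change with the medium. Cyanothece PCC 7425 hardly notices 20% dodecane on nitrate. On urea, at an OD750 near 0.15, the same layer holds back both growth and production.

So give a sensitive culture about 72 hours to grow, then add the dodecane and leave it on. Won't some terpene escape? Yes, but a thin culture probably makes very little, while an early setback costs you product for the rest of the run.

To check your own system, set up triplicates with immediate, delayed and no overlay. Do this on both media, matching each 1 mM of urea with 2 mM of nitrate. Divide growth under dodecane by growth without it on the same medium. A ratio well below one points to the solvent. Then pick the timing that recovers the most product per culture volume, since yield per cell can conceal lost growth.

Remember that three days is a starting point. The evidence covers one strain, and we don't know the mechanism.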